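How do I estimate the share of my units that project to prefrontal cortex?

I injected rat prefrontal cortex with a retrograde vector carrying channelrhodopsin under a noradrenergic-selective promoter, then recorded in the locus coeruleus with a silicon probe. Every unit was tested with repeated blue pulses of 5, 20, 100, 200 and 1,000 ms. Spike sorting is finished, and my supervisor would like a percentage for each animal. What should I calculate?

Most people would first count the units locked to the 5 ms pulses and divide by the total. Here that numerator would miss something like a third to a half of the light-excited cells. Retrograde expression is often weak and these neurons charge slowly, so spike timing mostly tells you about photocurrent size. Late firing is unlikely to be synaptic, as stimulating the labelled cells seems to inhibit unlabelled neighbours.

Build the numerator from your 1,000 ms trials instead. Run a paired permutation test on counts during each pulse against the previous second. Include every unit with a consistent increase at p < 0.01 and matching evoked and spontaneous waveforms, even if short flashes do nothing. Divide by all well-isolated, adequately illuminated locus coeruleus units in that rat and multiply by 100. Report this as the percentage tagged, since incomplete labelling leaves some projecting cells undetected.

The evidence is modest and experience elsewhere is mixed, so check your own preparation. Confirm selectivity with dopamine β-hydroxylase staining, and try antidromic collision from cortex on a few slow units.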